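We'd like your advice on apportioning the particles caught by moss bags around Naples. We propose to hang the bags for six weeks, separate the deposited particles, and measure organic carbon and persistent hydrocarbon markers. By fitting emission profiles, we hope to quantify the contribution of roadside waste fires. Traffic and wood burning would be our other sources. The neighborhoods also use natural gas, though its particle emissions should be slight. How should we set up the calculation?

Your marker amounts build up from several sources emitting overlapping compounds, so the fitted contributions depend on one another. In Kathmandu Valley winter air, omitting gas, just a percent or two of organic carbon, raises estimated garbage carbon by roughly half while leaving fit statistics nearly unchanged. Only your own comparison will show whether moss deposits are similarly sensitive, in which case a good fit could hide a large shift. Include gas, rerun with only gas removed, and compare every contribution. Report both sets if they differ beyond model uncertainty.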